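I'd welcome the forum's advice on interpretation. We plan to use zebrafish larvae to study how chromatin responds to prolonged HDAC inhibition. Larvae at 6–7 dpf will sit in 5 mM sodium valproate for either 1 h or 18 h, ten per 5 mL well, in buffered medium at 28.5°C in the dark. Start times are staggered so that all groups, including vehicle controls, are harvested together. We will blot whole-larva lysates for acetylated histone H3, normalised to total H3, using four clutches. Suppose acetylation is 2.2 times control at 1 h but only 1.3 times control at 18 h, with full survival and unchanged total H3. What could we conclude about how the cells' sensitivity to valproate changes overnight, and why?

Acetylation falls from 120% above control at one hour to 30% above at eighteen. That looks like tolerance, but sensitivity means the response to a given concentration at the target, and the concentration specified here is the one in the bath.

Several simple explanations seem weak. Harvesting together matches age and circadian phase at collection. Unchanged total H3 argues against a shifting denominator, and full survival makes gross toxicity less likely, although it does not exclude stress. Four clutches should reveal whether one odd batch drives the result. Exhaustion of the bath also seems unlikely, because each well holds 25 micromoles of a chemically stable drug against only a few microlitres of larvae. Buffering should limit pH changes that would alter uptake of this weak acid.

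However, a steady bath does not guarantee a steady tissue concentration. At six to seven days, larvae have a functioning liver, kidney and transport barriers. Their internal valproate reflects entry balanced against metabolism and excretion. If exposure induces conjugation, oxidation or export overnight, internal drug could peak early and then fall while the medium barely changes, although results on such a decline differ between laboratories. Cells with exactly the same sensitivity would then show less acetylation, since histone acetyl groups turn over quickly.

Real cellular compensation could give the same blot. Increased deacetylase activity, reduced acetyltransferase activity or a smaller acetyl-CoA supply could each lower the signal despite continued drug exposure. A whole-larva measurement at one external dose cannot separate these from improved clearance, and replacing the bath would not separate them either.

I would conclude that the bulk acetylation response is smaller after prolonged exposure, and that any change in cellular sensitivity remains undetermined. I am confident about that limit, without claiming that clearance actually increases. My one check would be to measure parent valproate in rapidly rinsed sibling larvae at both times. A substantial fall would make reduced exposure a credible explanation, whereas maintained or higher levels would support a diminished tissue response, though still without showing that the HDACs themselves had become harder to inhibit.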